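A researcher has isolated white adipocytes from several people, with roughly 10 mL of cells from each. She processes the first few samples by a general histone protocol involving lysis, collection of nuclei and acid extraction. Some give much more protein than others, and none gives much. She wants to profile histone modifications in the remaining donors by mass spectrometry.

A hasty report would blame the donors for scarce, variable histones, when the preparation itself may be losing them.

**1. Which step deserves suspicion?**

Collecting nuclei does. In adipocytes it can cost upwards of half the yield, and the loss differs between samples. Its usual purpose, removing cytoplasmic protein, matters little in a cell consisting almost entirely of lipid.

**2. What should replace it?**

She should break the drained cells directly in 0.33 M sulfuric acid, starting with an equal volume and five Dounce strokes. Ten minutes at 250 × g brings the oil up for removal. The remaining liquid and solids are mixed for 2 hours and spun for an hour at 100,000 × g, both at 4°C. Trichloroacetic acid at 25% then precipitates a histone-rich fraction from the supernatant.

**3. How can she confirm the improvement?**

The supporting evidence is slim, and a better nuclear protocol might lose less. She can divide one sample between both routes and immunoblot H3 and H2B against unextracted cells, with every lane representing the same number of cells.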